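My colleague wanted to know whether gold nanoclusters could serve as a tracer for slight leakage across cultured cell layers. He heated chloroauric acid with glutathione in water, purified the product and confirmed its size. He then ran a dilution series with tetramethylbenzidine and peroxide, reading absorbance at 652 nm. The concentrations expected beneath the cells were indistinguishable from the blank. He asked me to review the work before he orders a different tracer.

Remake the clusters with the mixture adjusted to pH 10 before it is heated. For 20 mL containing 2 mM gold and 3 mM glutathione, include 280 µL of 1 M NaOH, check the pH, and stir at 70 °C for 24 hours. Purify into phosphate-buffered saline.

His dilution series describes only the material he made, which grew at roughly pH 2. Alkaline growth should make the color reaction on the order of thirty times faster. The particles are similar in size either way, so his size check could not show how much sensitivity he was giving up. Rejecting the tracer now would be premature.

He should still develop the collected samples at about pH 3 with 1 M peroxide, since the nearly neutral pH used for cells slows the reaction. I would run both preparations at matching gold concentrations, subtract the cluster-free blank from each initial slope, and recalculate the detection limits. The expected improvement rests on little evidence and may shrink in his sample fluid, so he should prepare the standards in that fluid before deciding what to order.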